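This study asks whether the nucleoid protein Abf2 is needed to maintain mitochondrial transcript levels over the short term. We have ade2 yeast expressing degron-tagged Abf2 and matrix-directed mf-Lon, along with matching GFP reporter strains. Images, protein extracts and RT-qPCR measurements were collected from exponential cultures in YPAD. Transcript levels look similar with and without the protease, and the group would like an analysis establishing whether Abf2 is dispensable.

We will first collect new samples after adenine withdrawal and verify that Abf2 is depleted. In an ade2 background, mf-Lon causes little or no loss while adenine is plentiful and cells divide rapidly. The present samples probably all contain Abf2, so their similarity cannot establish that it is dispensable.

Cultures will reach OD600 1.2–1.5 in synthetic medium with 50 mg/L adenine. After baseline sampling, they will be washed and transferred at about OD600 3 into medium with 1% glucose and 0–2 mg/L adenine. RNA will be collected at about 4 hours, subject to reporter imaging and hourly Abf2 blots, since reporter timing may not carry over to this target.

Protease-free and protease-only strains will undergo the same transfer, allowing us to separate Abf2 loss from the effects of starvation and of the protease itself. We will favor expression from the PIM1 locus, which is less efficient but gentler, because ADH1-driven protease alters nucleoids.

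Transcripts will be interpreted only where blots confirm depletion. Otherwise, the result will be reported as inconclusive.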